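Peaks huddled in the middle of a protein's nuclear magnetic resonance spectrum usually suggest that it's unfolded. I've been reading that a folded protein can give the same picture by clumping: its core signals fade, leaving only floppy segments visible. A more dilute sample with mild detergent can reveal the core.

My other reading concerned an oily antibacterial peptide. A little, placed in a well in agar, stops the surrounding bacteria, but a lot may leave no clear zone. Nobody knows why. What links these is the pattern of plentiful material showing less of itself.

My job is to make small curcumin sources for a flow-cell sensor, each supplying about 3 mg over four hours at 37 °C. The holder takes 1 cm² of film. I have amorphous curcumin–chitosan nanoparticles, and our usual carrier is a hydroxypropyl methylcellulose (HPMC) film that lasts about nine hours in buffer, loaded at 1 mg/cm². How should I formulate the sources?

The fixed area forces me to pack in a sparingly soluble substance, and crowding such substances can lower their useful output. My film would be the crowded sample or the overloaded well, and the sensor's reading the vanishing signal. In HPMC, curcumin probably precipitates before it can diffuse out, so I could mistake a starved sensor for an insensitive one. Diluting, which exposes both of those problems, can't supply my 3 mg.

At 5 mg/cm², HPMC can deliver less mass than at 1 mg/cm², and neither propylene glycol nor added polyvinyl alcohol rescues it. I'll start with hydroxypropyl starch, which breaks up in about six hours and releases most of a high load fairly steadily over four. I'll cast it at 5 mg/cm², assay the real payload and its uniformity, and measure output under our flow beside a low-loading control before connecting the sensor.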